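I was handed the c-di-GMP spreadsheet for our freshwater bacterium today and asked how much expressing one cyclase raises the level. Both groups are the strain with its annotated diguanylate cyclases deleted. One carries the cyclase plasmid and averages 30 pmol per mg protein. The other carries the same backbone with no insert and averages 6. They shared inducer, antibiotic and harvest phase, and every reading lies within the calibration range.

A quick subtraction could overstate the rise if my reference expressed a dead cyclase, which can push a near-wild-type pool below detection. Reports of that are mixed, so I would check any such mutant against empty vector. Here, though, the reference has no insert, so it already is the empty vector and makes no dead protein. Its 6 is the baseline, even if a leftover source such as a pseudogene's surviving catalytic domain supplies it. I will subtract as usual and report a rise of 24 pmol per mg, or fivefold.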